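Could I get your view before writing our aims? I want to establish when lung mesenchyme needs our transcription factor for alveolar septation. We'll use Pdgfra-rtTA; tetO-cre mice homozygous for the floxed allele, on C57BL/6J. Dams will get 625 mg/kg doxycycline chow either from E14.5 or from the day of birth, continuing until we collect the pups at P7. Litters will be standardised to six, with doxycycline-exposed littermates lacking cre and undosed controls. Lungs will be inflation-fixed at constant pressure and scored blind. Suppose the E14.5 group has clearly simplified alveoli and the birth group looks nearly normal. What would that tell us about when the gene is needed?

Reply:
The tempting interpretation is that the gene acts before birth to prepare the mesenchyme for septation. That depends on both schedules removing it by the time you intend, so I would look at how they could differ.

Doxycycline itself can affect alveolar development, and the prenatal group receives it for longer, but your exposed littermates lacking cre cover that. Leaky recombination should show in undosed animals of the full genotype, and would not readily explain a difference between schedules. P7 is early in septation, yet late enough to reveal a substantial failure, particularly with standardised litters, controlled inflation and blind scoring.

The route of dosing is harder to dismiss. Your fetuses receive doxycycline across the placenta, whereas newborns eat no chow and depend on what reaches the milk and is then absorbed. That exposure can be low and variable, and dams often eat little around delivery, especially of an unfamiliar diet. Cre must then accumulate, both alleles must recombine, and existing transcript and protein must decay. Septation starts around P3 to P4, so the birth group could enter it with plenty of your factor remaining. Any Pdgfra-positive cells that escape could also proliferate and support septa. The E14.5 group, meanwhile, has about five extra days to lose the protein and remains deleted throughout septation. A purely postnatal requirement could therefore produce exactly your result, and none of the listed controls would expose that.

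I would read the outcome as showing that the gene is needed in the targeted lineage at some point between E14.5 and P7, with the timing unresolved. Delayed deletion is only a risk, but I think it substantial enough that you should not build an aim on a prenatal requirement. First measure loss of the protein in Pdgfra-positive cells at P2 to P3 under both schedules. If it is comparably gone and the birth group still septates, the earlier window becomes a defensible claim.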